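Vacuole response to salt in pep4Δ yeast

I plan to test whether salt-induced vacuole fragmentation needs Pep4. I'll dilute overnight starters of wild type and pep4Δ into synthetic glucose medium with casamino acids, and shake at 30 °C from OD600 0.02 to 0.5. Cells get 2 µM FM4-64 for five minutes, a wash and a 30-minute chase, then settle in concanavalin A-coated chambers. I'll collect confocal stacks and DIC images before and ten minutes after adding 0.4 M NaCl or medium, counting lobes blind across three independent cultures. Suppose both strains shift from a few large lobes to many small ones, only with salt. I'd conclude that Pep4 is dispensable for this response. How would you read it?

Counting lobes with FM4-64 requires the dye to reach the vacuole and outline its boundary clearly, so I am wondering whether that holds without Pep4. The mutant degrades material inside the vacuole poorly and can retain autophagic bodies and other vesicles. Could those be mistaken for small lobes, or physically hinder fragmentation?

That would concern me in starved cells. Here, growth from OD600 0.02 to 0.5 allows roughly four to five doublings with glucose and amino acids, which should suppress new autophagy and dilute bodies inherited from the starter. Endosome-derived vesicles may still add some internal fluorescence. However, the mutant begins with a few large, countable lobes, and confocal stacks with DIC should distinguish internal haze from divided compartments. Pre-existing contents would also struggle to explain a change seen within ten minutes and only with salt.

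Next I consider the labelling. A short pulse and a 30-minute chase could leave some dye in endosomes, but the starting images show whether vacuole rims are labelled, and the medium addition controls for continued trafficking. That control also covers concanavalin A attachment, liquid handling and laser exposure. Salt can crumple vacuoles before they divide, and light microscopy cannot prove that every neck has severed, but a shift to many small lobes is a reasonable measure of the response being asked about.

Finally, residual protease activity can persist for a while after PEP4 is lost, but that is unlikely to matter in an established deletion strain. A single time point could miss a difference in speed, though the proposed conclusion makes no claim about speed.

I would go ahead as planned. If both strains respond as described, I would be fairly confident that Pep4 is dispensable for salt-induced vacuole fragmentation under these conditions, with little risk that the mutant's vacuolar contents have produced a misleading result.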